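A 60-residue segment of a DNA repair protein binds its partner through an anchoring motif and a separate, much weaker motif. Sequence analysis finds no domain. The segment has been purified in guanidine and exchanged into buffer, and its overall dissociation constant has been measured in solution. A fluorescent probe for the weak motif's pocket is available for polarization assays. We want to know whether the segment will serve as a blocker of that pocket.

Purify the segment again without denaturant or heat, and test it by probe displacement. The reason follows from counting bound states.

Let the anchor bind with dissociation constant Ka. Once anchored, the segment either leaves the pocket open or fills it, and J is the ratio of filled to open complexes. Overall binding counts both states, so Koverall = Ka/(1 + J). Displacement counts only the filled state, so at low saturation the competition constant is roughly Kc = Ka/J. Hence Kc/Koverall is about 1 + 1/J.

Local structure that aligns the motifs makes J large, and the constants then agree. If guanidine destroys that structure and buffer exchange fails to restore it, J falls while Ka stays the same. Koverall can rise no further than Ka, but Kc can rise without limit. Overall affinity can therefore hide most of the damage.

Fit Kc for both preparations and compare each with its own Koverall. Estimate Ka from a construct lacking the weak motif, and exclude truncation by intact mass. This structural explanation is inferred from limited evidence, so let the comparison decide for this segment.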